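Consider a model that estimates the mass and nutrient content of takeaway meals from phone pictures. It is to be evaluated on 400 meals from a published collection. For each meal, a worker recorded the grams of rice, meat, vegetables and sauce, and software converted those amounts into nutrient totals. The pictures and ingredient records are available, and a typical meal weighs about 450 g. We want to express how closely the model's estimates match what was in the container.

Ordinarily one subtracts the published value from each prediction and attributes the difference to the model. The flaw is that the difference also contains every recording mistake.

A nutrient reference is Σwᵢcᵢ, where wᵢ is an ingredient's weight and cᵢ its nutrient content per gram. Overstating one weight by Δ raises that reference by E = Δcᵢ. Thus a wrong rice weight badly distorts carbohydrate but adds little fat. The picture is unchanged, so the residual d, prediction minus reference, falls by E.

With k such large errors among n meals, bias falls by kE/n and mean absolute error (MAE) rises by about as much. Variance depends on squares, so the residual SD grows from s to about sqrt(s² + kE²/n).

Suppose s is 40 g and one 500 g rice portion is entered as 5,000 g. Across 400 meals, MAE gains about 11 g, while SD reaches roughly 230 g. One entry has widened the agreement limits nearly sixfold. The procedure follows from this.

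1. Because huge errors dominate, search for impossible values in each target's quartiles, SD and extremes, in every split. Do so before seeing predictions, and accept ordinary skew.
2. Because errors enter through ingredients, compare each weight with usual portions and reconcile sums with totals, including plausible totals.
3. Because repairs must be independent of the model, inspect flagged pictures and correct only demonstrable slips. Recompute mass and all nutrients, preserve real large meals, exclude irreparable records from the corrected set, and log each change.
4. For both label sets, use the same predictions to calculate MAE = mean(|d|), percentage error = 100 × MAE / mean(reference), and Bland–Altman limits = mean(d) ± 1.96 × SD(d). Each set needs its own reference mean.
5. Present the original for comparability and the corrected for accuracy, stating how many records changed or were excluded. Without errors, the two coincide.

Finally, inspect isolated points on the Bland–Altman plots. Difficult meals also produce large residuals, so size alone cannot justify exclusion.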